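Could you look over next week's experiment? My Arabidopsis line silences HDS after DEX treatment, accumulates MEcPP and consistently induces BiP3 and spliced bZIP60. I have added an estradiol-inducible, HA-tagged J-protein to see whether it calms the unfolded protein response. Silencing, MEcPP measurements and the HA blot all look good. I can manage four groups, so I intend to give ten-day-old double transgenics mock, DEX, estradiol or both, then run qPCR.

All four of your groups are double transgenics, so every seedling that meets estradiol also makes the J-protein. Estradiol itself can reduce MEcPP-driven BiP3 and spliced bZIP60 induction in plants with no XVE construct, while silencing and MEcPP stay unchanged. You could pass all three of your checks and still report a false rescue, or miss a real enhancement.

Since your DEX response is established, trade the unstressed groups for the parental silencing line:

| Group | Line | Treatment |
|---|---|---|
| 1 | Parent | DEX + estradiol's vehicle |
| 2 | Parent | DEX + estradiol |
| 3 | Double transgenic | DEX + estradiol's vehicle |
| 4 | Double transgenic | DEX + estradiol |

Group 2 is the essential addition. If you have an empty-vector line in the silencing background, use it in place of the parent to cover XVE activation too.

Keep treating after germination, because germinating on estradiol can stunt even the parent. Use your HA blot to choose the lowest dose and shortest exposure that work reliably. Then run replicate plates of all groups side by side with identical doses and timing, and confirm comparable HDS silencing.

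For each marker, take y = Ct(reference) − Ct(marker) per replicate and average by group. Estradiol contributes y2 − y1, and the J-protein contributes (y4 − y3) − (y2 − y1), in log2 units. Test the latter as the genotype × estradiol interaction in a two-way ANOVA, with its confidence interval. If both lines fall equally, you have no evidence of rescue. If groups 1 and 3 differ, suspect leaky expression or the insertion site.

Evidence for this suppression is sparse and its dose dependence is unknown, so rely on your own parental measurements. If little response survives estradiol, or you need long exposures, move to independent constitutive lines versus the parent. Measuring induction over baseline or J-protein effects without stress will require mock and estradiol-only groups in a larger run.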